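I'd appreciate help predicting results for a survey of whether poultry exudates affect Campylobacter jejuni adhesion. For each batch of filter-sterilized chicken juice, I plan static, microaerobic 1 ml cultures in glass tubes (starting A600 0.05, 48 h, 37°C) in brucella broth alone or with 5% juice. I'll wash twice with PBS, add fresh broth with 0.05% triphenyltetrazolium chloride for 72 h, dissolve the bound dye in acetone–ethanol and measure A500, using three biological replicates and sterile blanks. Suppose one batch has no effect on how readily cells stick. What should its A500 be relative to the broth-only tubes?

Triphenyltetrazolium chloride is colourless until respiring cells reduce it to an insoluble red formazan. Your washes remove the juice and the unattached bacteria, so the colour comes from cells that stayed on the glass, together with their descendants during the 72 hours in fresh broth. That second incubation is identical for both sets of tubes. Any difference must therefore arise from the living population left attached after the first 48 hours.

That population depends on how many cells grew as well as how readily they stuck, so could the juice raise the reading just by feeding them? It would have to increase the yield appreciably. Brucella broth is already rich, with roughly 20 g per litre of peptones supplying the amino acids and peptides that C. jejuni uses, and a static microaerobic culture is also constrained by oxygen delivery. Adding 50 µl of juice per millilitre makes a modest nutritional contribution while displacing only a twentieth of the broth, so I would expect little change in yield. Adsorbed juice protein should contribute negligible colour, because it does not respire, and the sterile blanks account for background reduction.

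That batch should give about the same blank-corrected A500 as the broth-only tubes, a ratio close to 1 within the scatter of your three replicates. Both should read clearly above the sterile blanks, since C. jejuni attaches to glass to some extent in broth alone.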